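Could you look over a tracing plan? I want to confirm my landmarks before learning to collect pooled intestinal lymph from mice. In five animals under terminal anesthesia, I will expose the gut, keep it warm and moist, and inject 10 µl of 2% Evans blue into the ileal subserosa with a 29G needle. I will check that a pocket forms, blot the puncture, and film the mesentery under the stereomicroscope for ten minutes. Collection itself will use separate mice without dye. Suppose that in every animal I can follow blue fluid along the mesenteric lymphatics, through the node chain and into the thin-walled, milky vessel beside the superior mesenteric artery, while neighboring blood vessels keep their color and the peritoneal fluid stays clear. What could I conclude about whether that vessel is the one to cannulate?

Evans blue binds albumin and goes wherever that protein goes, so the value of your film depends on whether dye could color that vessel without traveling through lymphatics. A needle in a small vein would send it into the blood, but you would then expect blue mesenteric veins and little or no pocket. You have a pocket, and the blood vessels keep their color. Dye escaping from the puncture could spread over the mesentery and stain structures from outside, but that should tint the peritoneal fluid, and it would not advance within channels and through successive nodes.

Could the injection force dye along a route that lymph does not normally take? Ten microliters is a substantial volume for the wall of a mouse ileum, and the pressure may speed filling, so the transit time should not be treated as a normal flow rate. However, collecting lymphatics have valves, and the sequence you describe follows their normal direction. The milkiness also supplies evidence that owes nothing to your injection, since it indicates that the vessel is already carrying fat absorbed from the intestine.

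As for pooled lymph, you have traced only the ileal contribution directly. Still, a chyle-filled vessel beyond the node chain and beside the superior mesenteric artery is where drainage from the small intestine converges. A small accessory channel could carry some lymph past your cannula, which would matter if you claimed to recover the gut's entire output. It does not affect your choice of a vessel to sample. Nor can the dye or the puncture compromise those samples, because you will collect from separate mice.

With the same continuous route in all five animals, you could conclude with high confidence that this is the main mesenteric lymph duct, that it carries intestinal lymph downstream of the nodes, and that it is the right vessel to cannulate. Its position, its contents and its connection to the gut would all agree. Run the tracing as you have described it, and use the films to learn your landmarks.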